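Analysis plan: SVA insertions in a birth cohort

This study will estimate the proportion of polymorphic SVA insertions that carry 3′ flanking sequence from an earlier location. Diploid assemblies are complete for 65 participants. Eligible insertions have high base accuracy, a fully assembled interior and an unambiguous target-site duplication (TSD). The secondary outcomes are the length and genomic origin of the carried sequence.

We will impose neither a length minimum nor unique mapping. The former would miss transductions of as little as 9 bp, often comprising only the source's TSD. The latter would reject segments shared with reference siblings.

After subfamily consensus alignment, all unmasked non-SVA sequence preceding the downstream TSD will be retained, other than poly(A) with or without isolated substitutions.

Short candidates will be assessed by aligning the complete insertion to possible parents, selected by subfamily and shared variants. Acceptance requires the extra bases to match the flank adjoining the parent's tail, from its TSD onward. Failures will be listed as unresolved.

Longer candidates will be mapped, piecewise if composite. Hits preceding poly(A) or bracketed with an SVA by one TSD pair will be treated as probable copies. Remaining origins will be checked in chimpanzee, compared among insertions sharing the segment, and accepted even without an upstream source.

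Because short-call specificity is unmeasured, we will calibrate it using N/4^k, for N parents and k bases, alongside unrelated SVA flanks. Proportions will count each insertion once and appear with and without short calls.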